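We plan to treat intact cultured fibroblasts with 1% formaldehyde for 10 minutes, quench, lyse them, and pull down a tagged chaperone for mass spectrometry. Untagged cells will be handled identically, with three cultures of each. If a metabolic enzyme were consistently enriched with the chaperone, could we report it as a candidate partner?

Whenever association is inferred after chemical preservation, I ask whether the processing could have rearranged the material. Even fixed nuclei shrink when suddenly acidified for imaging, for reasons unknown. Your dose also sounds familiar, because it can aggregate purified proteins within 10 minutes, making 1 mM BS³ or brief 0.1% formaldehyde preferable for them.

That problem arises with proteins free in solution. Yours will be inside cells throughout the reaction, and cells tolerate this standard treatment, probably because crowding restrains their proteins. The limits for purified samples don't apply.

So yes, consistent enrichment over the untagged control would support a candidate partner, whether direct or indirect. Keep the 1% formaldehyde and the 10 minutes, and analyse the pull-down as you normally would.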